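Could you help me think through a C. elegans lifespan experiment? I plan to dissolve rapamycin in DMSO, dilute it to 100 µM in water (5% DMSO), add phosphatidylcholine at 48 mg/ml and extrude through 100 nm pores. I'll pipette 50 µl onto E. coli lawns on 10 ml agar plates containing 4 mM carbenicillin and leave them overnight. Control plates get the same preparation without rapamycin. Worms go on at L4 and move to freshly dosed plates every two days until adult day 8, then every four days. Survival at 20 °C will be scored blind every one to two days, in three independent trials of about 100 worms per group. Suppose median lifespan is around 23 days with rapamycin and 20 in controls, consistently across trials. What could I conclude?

Let's follow the rapamycin from the tube. It is very hydrophobic, so it could precipitate on dilution or stick to the extruder, but with so much phosphatidylcholine present we expect most of it to enter the bilayers. Each plate gets at most 5 nmol, or 0.5 µM if spread evenly through the agar, although the liposomes should keep more of it at the lawn, where worms feed. Some will degrade between transfers. These losses leave the internal dose uncertain, but they would shrink an effect and could not create one.

Next we follow the carrier. Each plate gets 2.5 µl of DMSO, about 0.025% after diffusion, and 2.4 mg of lipid. The DMSO is very dilute, but that much lipid could well affect nutrition or lifespan. However, the controls get the same amounts on the same schedule. To explain three days, the carrier would have to differ substantially between groups, and with roughly one drug molecule per 600 lipids, we have little reason to think the liposomes would.

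Then the drug meets the bacteria. Could it extend life by suppressing infection? Carbenicillin already arrests bacterial growth in both groups, and E. coli has no TOR, so there is little room for that route. Finally the worms eat the preparation, and we count deaths after identical handling.

We can conclude that rapamycin delivered this way reproducibly extends median lifespan by about 15% over the matched vehicle, at 20 °C on carbenicillin-treated bacteria. The likeliest reading is an action on the worm, consistent with TOR inhibition, although survival alone doesn't establish that mechanism. We should report the dose as 50 µl of nominally 100 µM preparation per plate, and we would need a free-drug comparison only if we wanted to claim that liposomes improve delivery.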